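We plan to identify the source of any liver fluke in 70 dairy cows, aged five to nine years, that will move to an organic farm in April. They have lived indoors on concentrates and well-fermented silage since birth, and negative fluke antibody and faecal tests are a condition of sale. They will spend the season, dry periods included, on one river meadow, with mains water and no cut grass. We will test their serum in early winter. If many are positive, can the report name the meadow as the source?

Match each cow's winter result to her negative result at sale, and attribute new positives to the river meadow. These cows will enter it uninfected and seronegative, and will have no other exposure.

Age complicates such a reading when cows have grazed before. Old cows can remain seropositive years after leaving pasture, probably because flukes picked up as heifers survive without treatment, so their results may say little about the field they now use. Our cows have no earlier grazing from which to carry either flukes or antibodies. The ordinary analysis therefore applies.

1. We will file the sale results by ear tag and log turnout, housing and any flukicide doses, so that each result is tied to a known period of exposure.

2. We will bleed all cows about four weeks after housing. This allows time for antibodies to appear after infection in the last days of grazing.

3. We will use the same assay and cut-off as at sale, with the kit's controls, and resample cows whose results are borderline.

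4. We will divide the number of newly positive cows by the number tested on both occasions, and report that proportion with a 95% binomial confidence interval. Cows that leave before the winter test will be listed separately.

5. We will report positives as infections acquired on the meadow during this season. If all cows remain negative, we will report that risk there was low that season and schedule another round for the next year, which may be wetter.

If many cows are positive, the report will name the meadow as the source. It will recommend restricting access to its wet ground and having the herd's vet arrange treatment suitable for dairy cows.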